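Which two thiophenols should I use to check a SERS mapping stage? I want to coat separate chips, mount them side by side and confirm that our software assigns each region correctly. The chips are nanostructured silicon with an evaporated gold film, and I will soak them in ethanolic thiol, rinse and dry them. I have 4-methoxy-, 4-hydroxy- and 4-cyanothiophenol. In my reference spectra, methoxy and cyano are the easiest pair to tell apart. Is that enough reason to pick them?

Yes, go with methoxy and cyano. You would need another criterion if you were coating citrate-stabilized gold in suspension. Those particles repel each other through a charge that thiol adsorption weakens, so you would shortlist electron-withdrawing substituents by Hammett σp and avoid donors such as methoxy. Your gold is a film fixed to silicon. It has no dispersion to lose, and choosing by spectrum is appropriate.

Soak the chips in separate vials at the same concentration for the same time, rinse thoroughly with ethanol and dry them. Collect a fresh reference from several spots on each, because binding to gold can shift bands and alter their relative intensities. Measure an untreated chip for background too, and keep the laser power low enough that repeated spectra do not change.

Then map across the join and fit each pixel to your two on-chip references. The nitrile band near 2225 cm⁻¹ offers an easy cross-check, since it should appear only on the cyano chip. Compare the assigned regions with the optical image to confirm that they line up.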